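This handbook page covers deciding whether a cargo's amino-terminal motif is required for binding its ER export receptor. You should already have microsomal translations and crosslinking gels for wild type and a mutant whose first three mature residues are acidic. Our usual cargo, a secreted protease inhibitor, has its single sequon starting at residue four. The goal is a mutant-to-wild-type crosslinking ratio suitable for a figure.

1. Establish glycan status before taking any ratio. Acidic residues here can prevent glycosylation of an intact sequon without impairing cleavage, while wild type can both gain a glycan and bind its receptor co-translationally. Your samples may differ in two ways.

2. Replace the acceptor asparagine with glutamine in each cargo to obtain matched standards. Also make a cleavage-blocked glutamine version, which marks uncleaved protein.

3. Compare samples with and without proteinase K on a long gel. Read protected bands, because untranslocated precursor can mimic glycoprotein. A mutant matching both cleavable standards, 2–3 kDa below wild type, is cleaved but unglycosylated.

4. Confirm with Endo H, which moves your mutant only if it carries a glycan. Some acidic mutants do. The evidence for loss is limited, and other groups' experience is mixed.

5. If the glycan is missing, verify that glycan-free cargo with an intact motif still binds and is secreted. Otherwise, glycan loss could explain the defect.

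6. Calculate the ratio between the two cleavable glutamine constructs, because removing a nearby glycosylation site can itself strengthen crosslinking.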